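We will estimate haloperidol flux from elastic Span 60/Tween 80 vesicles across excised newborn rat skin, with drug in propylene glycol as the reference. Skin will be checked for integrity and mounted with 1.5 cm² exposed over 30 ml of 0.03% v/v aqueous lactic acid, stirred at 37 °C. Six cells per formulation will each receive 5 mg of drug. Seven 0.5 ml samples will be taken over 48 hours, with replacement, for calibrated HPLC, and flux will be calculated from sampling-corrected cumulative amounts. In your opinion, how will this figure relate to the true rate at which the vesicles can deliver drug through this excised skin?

The receiving fluid deserves the first look, because haloperidol base dissolves in water at only around 0.01 mg/ml, and the sampling replaces just 3.5 ml of the 30 ml. If the receiver approached saturation, both formulations would level off at a similar amount, and the apparent flux would reflect solubility.

The lactic acid prevents this. At 0.03% v/v it is roughly 3.5 to 4 mM, giving a pH a little above 3 and about 110 µmol of acid per cell. Haloperidol is a base with a pKa above 8, so it becomes the much more soluble lactate salt on arrival. The entire 5 mg dose is only 13 µmol, which leaves the acid in about eightfold excess and suggests a capacity on the order of 1 mg/ml.

Even if every milligram crossed the skin, the concentration would reach only 0.17 mg/ml. If a fifth crossed, it would be about 0.03 mg/ml, a few percent of that capacity. The fluid also stays acidic throughout, so the uncharged drug, which is the form that would most readily diffuse back, remains negligible. Sink conditions will therefore hold, and the receiver will not compress a difference between formulations.

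The calculated flux should be a sound estimate of the rate at which the vesicles deliver haloperidol through this excised skin under these conditions. The integrity check excludes leaky specimens, stirring prevents drug from building up beneath the skin, and the sampling correction accounts for what was withdrawn. For each cell, plot the corrected cumulative amount divided by 1.5 cm² against time, and take the slope of the linear portion after the lag. The mean and spread of the six slopes, in µg/cm²/h, can then be compared directly with those for propylene glycol.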